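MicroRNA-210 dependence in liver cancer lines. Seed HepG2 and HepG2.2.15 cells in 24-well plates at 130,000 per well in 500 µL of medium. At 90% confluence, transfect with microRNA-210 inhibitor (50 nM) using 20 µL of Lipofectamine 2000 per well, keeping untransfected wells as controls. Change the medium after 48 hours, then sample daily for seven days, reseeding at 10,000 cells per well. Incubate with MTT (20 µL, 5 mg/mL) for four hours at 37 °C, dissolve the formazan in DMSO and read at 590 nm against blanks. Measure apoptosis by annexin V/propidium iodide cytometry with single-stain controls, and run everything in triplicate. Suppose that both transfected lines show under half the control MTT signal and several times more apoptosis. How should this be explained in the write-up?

The obvious reading is that both lines need microRNA-210 to survive. However, 20 µL of Lipofectamine 2000 is roughly ten to twenty times the usual amount for a 24-well plate, and it stays on the cells for 48 hours. That exposure alone can readily halve the MTT signal and multiply apoptosis. Untransfected controls receive neither lipid nor oligonucleotide, so they cannot separate this toxicity from silencing, and both lines share the problem. Repeat with about 1–1.5 µL, include lipid-only and scrambled-inhibitor controls, and confirm derepression of a known target. For now, report that the transfection reduced viability, probably largely through reagent toxicity, and that microRNA-210 dependence remains unproven.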